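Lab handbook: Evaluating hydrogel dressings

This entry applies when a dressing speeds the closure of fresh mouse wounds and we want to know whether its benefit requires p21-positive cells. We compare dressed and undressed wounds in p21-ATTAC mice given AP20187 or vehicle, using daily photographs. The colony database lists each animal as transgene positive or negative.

1. Breed homozygotes, confirmed by genomic qPCR. One copy may kill too few cells, making the dressing seem independent of them.
2. Give 2 mg/kg AP20187 shortly before wounding, because stored mRNA yields p21 from about 90 minutes and the cells matter most early.
3. Count dermal cells stained for p21 protein at 24 hours. Results vary among labs, so confirm depletion with and without the dressing.
4. Compare the dressing's benefit under drug and vehicle on days 1–3, using area relative to day 0, since later measurements can miss the effect.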